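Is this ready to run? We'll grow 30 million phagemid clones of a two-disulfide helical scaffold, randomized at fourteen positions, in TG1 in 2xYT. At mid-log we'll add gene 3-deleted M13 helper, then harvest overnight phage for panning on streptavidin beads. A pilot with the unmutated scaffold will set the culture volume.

Best answer: Your pilot has one benign clone, whereas the real culture is a mixture whose members can infect each other. If some carry harmful genes, the damage may spread, and a pure culture gives no warning.

Library titers from superinfected F-positive cells such as TG1 can fall several logs below the parent's, possibly because harmful variants enter other producers through their pili. Your volume could therefore be far too small.

First superinfect small cultures of parent, library and an equal mixture. If the library yields well, carry on. If it yields poorly and the mixture gives far less than half the parent's titer, it is suppressing other cells. For a poor yielder, purify the plasmid pool and electroporate it into F-negative DH5alpha already carrying helper DNA. Collect 90 million transformants, produce overnight at 32°C, and keep TG1 for cloning, recovery and titering.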